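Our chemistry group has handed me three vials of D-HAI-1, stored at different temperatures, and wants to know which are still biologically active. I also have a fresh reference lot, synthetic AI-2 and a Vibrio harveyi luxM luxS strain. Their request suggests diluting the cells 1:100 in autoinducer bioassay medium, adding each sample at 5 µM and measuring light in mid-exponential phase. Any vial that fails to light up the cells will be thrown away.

Would a perfectly good vial pass? That depends on what else the cells sense when I read them. Their remaining synthase is CqsA, and CAI-1 builds up mainly around stationary phase. My wells would effectively contain only HAI-1, like a luxS cqsA mutant, which is dark. The empty receptors keep phosphorylating the shared relay, and LuxR stays low.

So I should expect even the reference to give roughly a thousandth of the light that AI-2 gives. We could discard three good vials. HAI-1's clearer effects on exoprotease or its isolated kinase are no reassurance, since I am measuring light.

I need to test whether each sample boosts a little AI-2.

1. I will cross reference HAI-1 with AI-2, each at 0, 0.1, 0.25, 1, 5 and 25 µM. AI-2 should level off above about 5 µM. At 0.1–0.25 µM AI-2, I expect 0.1 µM HAI-1 to roughly double the light.

2. I will run each vial beside the reference at the best low AI-2 dose, with replicates and matched solvent. I must confirm that the reference is also the D-isomer, as the L-isomer is essentially inactive.

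3. I will calculate R as blank-corrected light over optical density. An active vial should give R(both) above R(HAI-1) + R(AI-2) − R(vehicle). Because the boost saturates, a pass shows activity without proving full potency.

4. I will read again at 14–16 hours, remembering that bright wells may then reflect HAI-1 plus CAI-1. That explanation is unproven. I can check it by testing timed culture fluids with signal-specific reporters and by giving a triple synthase mutant HAI-1 with and without a CAI-1 source.

Other laboratories' results are mixed, so the reference matrix must confirm this behavior in our cells before I condemn any vial.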